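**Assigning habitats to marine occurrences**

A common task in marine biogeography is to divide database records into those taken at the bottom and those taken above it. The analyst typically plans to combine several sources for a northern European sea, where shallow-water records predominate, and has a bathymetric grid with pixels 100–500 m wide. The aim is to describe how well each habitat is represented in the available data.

Removing records that lie "below the seafloor" sounds like housekeeping, but in such data it takes about half of those with a depth. Very few survivors are classed as benthic, and this scarcity is not enough to show that the seabed is poorly sampled.

Work in two stages. Begin with a meaningful contour, such as 500 m, excluding records that are reported deeper but located on its shallow side. This rejects very few and says little about the next stage. Then compare each remaining depth with its pixel, allowing for reported accuracy, and label the record planktonic, benthic or below the seafloor. The procedure shows where losses occur without reducing them.

Laboratories obtain different results, so measure the loss locally. In a random sample of records with a depth, count known bottom-dwelling taxa's records and all others on both sides of the pixel filter. A large reduction in either marks a substantial alteration.

Position-only work, such as coarse coverage mapping, can skip that filter. For a habitat split, withhold and flag the failures, and publish one loss figure per stage.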